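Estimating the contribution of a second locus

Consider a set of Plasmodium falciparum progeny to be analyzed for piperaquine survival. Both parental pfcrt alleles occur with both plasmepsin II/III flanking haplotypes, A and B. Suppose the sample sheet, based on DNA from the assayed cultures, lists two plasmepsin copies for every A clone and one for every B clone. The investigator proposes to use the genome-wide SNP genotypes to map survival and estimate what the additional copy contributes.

The standard analysis lets a nearby marker represent the array, and its weakness is that a marker records only ancestry. At plasmepsin II/III, offspring sharing a haplotype commonly differ in copy number, which weakens the marker's signal and calls for testing the counts directly. In this set, however, measured copies are constant within each haplotype and differ between them, in the very cultures assayed. Marker and dosage divide the clones identically, so the standard analysis is correct.

1. Prepare one record for each genetically distinct clone, containing its mean survival across replicates, its pfcrt allele and its marker genotypes.

2. Code the flanking marker as 1 for A and 0 for B. This code equals copy number minus one, so a regression on copies would return the same slope and fit.

3. Scan the genome with the usual marker model. Obtain a 5% genome-wide threshold by repeatedly permuting survival among clones and taking the 95th percentile of the maximum scores.

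4. Count the clones in each of the four combinations of pfcrt allele and flanking haplotype. A sparsely filled combination will make its comparison less precise.

5. Within each pfcrt genotype, fit survival = a + b × marker. Here a is mean survival for the single-copy clones, and b is the difference associated with the second copy. Calculate a 95% confidence interval as b plus or minus the appropriate t value times its standard error. Do this whether or not the array has a peak, because a small scan can miss an effect that is modest or depends on another locus.

6. Interpret each background separately. Where the interval lies above zero, conclude that the second copy is associated with higher survival. Where it spans zero, state the range of effects it allows. In both cases, report the marker coefficient as the per-copy estimate, without adjustment.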